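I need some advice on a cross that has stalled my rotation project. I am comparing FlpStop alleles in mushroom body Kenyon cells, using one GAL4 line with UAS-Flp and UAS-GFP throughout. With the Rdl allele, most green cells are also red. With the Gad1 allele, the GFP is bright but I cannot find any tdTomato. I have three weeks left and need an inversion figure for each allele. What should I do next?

Most people would boost Flp or reorder the stock, but probably neither will help. Kenyon cells are cholinergic. They express the GABA receptor Rdl but do not use Gad1, and a reporter inside an unused transmitter gene can stay dark, possibly through silencing of the locus.

Your Rdl cross already vouches for the driver and Flp. Now cross Gad1 to nSyb-GAL4 with UAS-Flp. If red neurons appear elsewhere, record zero labelling in Kenyon cells as real. If none appear, suspect the stock or cross. Red fractions give only minimum inversion, so Gad1 needs orientation-specific PCR on sorted green cells.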